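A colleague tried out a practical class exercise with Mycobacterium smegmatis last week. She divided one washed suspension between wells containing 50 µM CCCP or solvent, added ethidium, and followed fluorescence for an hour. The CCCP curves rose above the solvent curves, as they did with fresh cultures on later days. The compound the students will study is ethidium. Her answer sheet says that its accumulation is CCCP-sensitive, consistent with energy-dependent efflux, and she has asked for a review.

A response to CCCP belongs to the substrate and conditions in which it was measured. Trouble arises when an ethidium response is used to vouch for a different drug, often in denser cells over a longer period, and that drug's unchanged accumulation is taken to exclude proton-driven pumps. Resolving that situation calls for transporter knockdowns, live and fixed cells, and complementation.

Here the compound of interest is ethidium itself, and it responded in the very assay the class will run. Nothing is being carried over to another substrate, and there is no null to explain. Her ordinary CCCP comparison is appropriate, and she can finish it as usual.

1. Grow cultures to a consistent phase, wash them, and adjust them to the same optical density.
2. Split each suspension between CCCP and solvent wells, keeping solvent concentration, ethidium concentration, volume and temperature equal.
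3. Include cell-free wells containing ethidium with and without CCCP, so that each treatment has its own background reading.
4. Read fluorescence at regular intervals for the hour, at a single gain that keeps the brightest wells within the detector's range.
5. Subtract the matching blank and divide by starting optical density. Plot the full curves, then divide the CCCP value by the solvent value at a time chosen in advance.
6. Average duplicate wells within each culture, and report the ratio and its spread across independent cultures. A ratio consistently above one shows that CCCP increases the ethidium signal.

Her wording fits what this design can show. Ethidium becomes brighter when it binds nucleic acids inside cells, and dissipating the proton gradient is expected to reduce its export. She describes the result as consistent with efflux and makes no claim about a particular transporter or any antibiotic. The exercise and its answer sheet can go to the class as written.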